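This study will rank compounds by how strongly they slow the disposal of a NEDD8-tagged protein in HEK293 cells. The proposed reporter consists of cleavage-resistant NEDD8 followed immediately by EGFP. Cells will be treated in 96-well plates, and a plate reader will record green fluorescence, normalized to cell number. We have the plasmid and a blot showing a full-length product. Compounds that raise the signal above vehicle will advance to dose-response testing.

A ranking taken straight from these plates would label real stabilizers as inactive. With NEDD8 abutting its N-terminus, EGFP is largely nonfluorescent in mammalian cells, even when the protein is full length. We will therefore screen only after adding an eight-residue spacer and qualifying the new reporter. Two spacers will be compared, because this remedy has been shown in just one mouse cell line.

For qualification, HEK293 cells carrying each candidate or an established destabilized GFP will receive vehicle or 10 µM MLN7243 for three hours. Wells will be read and then lysed for a single GFP blot within its linear range. We will compute the following value for each construct.

Brightness = (treated − untreated mean fluorescence) / (treated − untreated band intensity).

A candidate will pass if its brightness approaches that of the reference, it releases little free GFP at 28 kDa, and it disappears quickly in a blotted cycloheximide chase. If both are severalfold dimmer, we will redesign them or rank by immunoblot. No compound, especially a suspected autophagy inhibitor, will be declared inactive without a blot.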